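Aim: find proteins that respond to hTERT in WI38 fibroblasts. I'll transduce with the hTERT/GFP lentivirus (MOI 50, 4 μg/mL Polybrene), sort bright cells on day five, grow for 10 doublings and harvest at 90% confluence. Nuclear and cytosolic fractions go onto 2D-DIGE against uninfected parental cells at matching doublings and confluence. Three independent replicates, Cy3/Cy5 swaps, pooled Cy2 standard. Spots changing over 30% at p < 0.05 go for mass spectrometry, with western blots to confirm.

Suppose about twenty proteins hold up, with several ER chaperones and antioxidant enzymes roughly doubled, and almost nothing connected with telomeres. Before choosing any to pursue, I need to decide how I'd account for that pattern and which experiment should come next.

The proteins on these gels come from cells with different histories. One population receives Polybrene and a heavy viral dose, is sorted for brightness, and then makes both hTERT and GFP. The other experiences none of this. Acute responses to Polybrene, entry and sorting should fade, since ten doublings dilute existing protein roughly a thousandfold. Integrated vectors are not diluted, however. Selecting bright cells after an MOI of 50 favours multiple copies and high expression, so their descendants keep making abundant foreign protein.

That protein must be folded and degraded, and GFP maturation produces hydrogen peroxide. The peroxide alone is probably small beside normal metabolism, and cytosolic GFP does not directly load the ER. Nevertheless, sustained expression burden, together with selection of a subset of a heterogeneous fibroblast culture, could plausibly shift stress proteins twofold, which is the whole effect observed. Replicates, dye swaps and western blots would all confirm such a change without identifying its cause.

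Extraction and electrophoresis then filter what can be seen. Scarce, basic or tightly chromatin-bound proteins, including hTERT and many telomere factors, are left in pellets, focus poorly or fall below detection. Abundant soluble chaperones and antioxidant enzymes resolve well and dominate such lists after many different perturbations. The lack of telomere proteins is therefore expected and is no evidence for a telomere-independent function.

The pattern is best read as a stress or adaptation response in transduced, sorted cells, with hTERT's contribution unresolved. Before any candidate is pursued, the next experiment should compare parental, hTERT/GFP and GFP-only cells, using the same backbone and matching dose, sorting brightness, doublings and, as closely as possible, vector copy number. Western blots of the leading hits in whole-cell lysates and fractions would be enough initially. Changes shared with GFP-only cells belong to the delivery and selection procedure. Those that remain specific to hTERT merit follow-up, with catalytically inactive hTERT then testing whether telomerase activity is required.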